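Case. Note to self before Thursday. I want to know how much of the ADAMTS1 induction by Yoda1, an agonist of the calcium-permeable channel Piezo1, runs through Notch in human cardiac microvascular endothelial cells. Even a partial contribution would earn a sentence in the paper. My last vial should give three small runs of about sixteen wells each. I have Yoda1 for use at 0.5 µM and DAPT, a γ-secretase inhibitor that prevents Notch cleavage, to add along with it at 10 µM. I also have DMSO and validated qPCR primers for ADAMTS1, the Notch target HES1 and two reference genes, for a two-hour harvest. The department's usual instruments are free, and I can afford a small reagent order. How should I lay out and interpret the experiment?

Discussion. The natural layout crosses Yoda1 with DAPT and takes the lost induction as Notch's share. Since even a partial loss would go into the paper, we should ask what else could cause one.

DMSO can be matched across wells, and DAPT alone will reveal a baseline shift, so neither troubles me. Adding DAPT without pretreatment might let some cleavage escape, but HES1 should show that, and it would understate the contribution.

The harder problem is that DAPT is a hydrophobic molecule arriving in twentyfold excess over a hydrophobic agonist, whose target is sensitive to its membrane surroundings. From general knowledge, 0.5 µM Yoda1 is usually submaximal, so modest interference could reduce calcium entry. I don't know that DAPT does this. If it did, though, ADAMTS1 and HES1 would both fall while DAPT alone looked harmless, exactly the pattern you would attribute to Notch. You need a measurement upstream of cleavage, so order a calcium indicator such as Fura-2 and use the department's reader or microscope.

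DAPT also blocks cleavage of other γ-secretase substrates. A second inhibitor of that enzyme would share the ambiguity, so I would handle this in the wording and save the cells.

In each run, give eight wells to duplicate vehicle, Yoda1, DAPT and combined treatments for the two-hour qPCR. Give the other eight to calcium, with three for Yoda1, three for the combination, and one each for vehicle and DAPT alone. Use the same doses, medium and simultaneous addition throughout. Calculate the Yoda1 increment over its matching baseline with and without DAPT, treating runs as your three replicates. A small reduction may remain unresolved.

If HES1 induction is blocked and ADAMTS1 holds, you have no evidence of a Notch contribution at two hours. If ADAMTS1 and calcium both fall, you cannot assign Notch a share. If calcium holds while both transcripts consistently fall, I would be reasonably confident writing that the induction is partly γ-secretase dependent, consistent with Notch involvement. Go ahead on Thursday with the calcium wells included from the first run.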